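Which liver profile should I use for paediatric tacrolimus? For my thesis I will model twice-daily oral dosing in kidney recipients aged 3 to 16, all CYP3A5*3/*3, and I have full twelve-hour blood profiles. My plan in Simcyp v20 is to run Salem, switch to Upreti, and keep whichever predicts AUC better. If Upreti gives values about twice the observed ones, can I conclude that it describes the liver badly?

An oral tacrolimus AUC is the product of two organs' work. The gut wall metabolises much of the dose before it reaches the circulation, and the liver acts on what gets through. Your simulated AUCs depend on how CYP3A4 matures in each.

That is why you could not draw that conclusion. In v20, Salem arrives with a maturing intestinal curve, whereas Upreti arrives with no intestinal ontogeny, meaning the adult level at all ages. Your switch would change liver and gut together. Default Upreti does overpredict AUC about twofold in children with kidney transplants, especially the younger ones, but changing only the gut removes most of that error. Oral exposure is nearly inversely related to gut enzyme activity when the gut wall takes most of the dose.

I would do it this way.

1. Select Upreti for the liver and save a run with the flat gut.
2. Copy the liver CYP3A4 ontogeny parameters into the intestinal settings, and rerun with the same subjects and doses.
3. For both runs, plot predicted divided by observed AUC, peak and trough against age. Labs do not all get the same result, so you need to see what the change does in your model.
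4. Read each measure separately. Expect the AUC bias and its age trend to shrink greatly, peaks to stay about 40% high, and troughs to move from too high to around a fifth too low.
5. Now compare Salem with Upreti, entering the same gut curve by hand for each. Only then is the liver the sole difference.

When you write up, avoid treating a better fit as evidence that children have extra intestinal enzyme, because the adjustment may be making up for an error elsewhere, such as hepatic clearance. Take Upreti in both organs as your first Upreti model, and compare liver profiles only with the gut held constant.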